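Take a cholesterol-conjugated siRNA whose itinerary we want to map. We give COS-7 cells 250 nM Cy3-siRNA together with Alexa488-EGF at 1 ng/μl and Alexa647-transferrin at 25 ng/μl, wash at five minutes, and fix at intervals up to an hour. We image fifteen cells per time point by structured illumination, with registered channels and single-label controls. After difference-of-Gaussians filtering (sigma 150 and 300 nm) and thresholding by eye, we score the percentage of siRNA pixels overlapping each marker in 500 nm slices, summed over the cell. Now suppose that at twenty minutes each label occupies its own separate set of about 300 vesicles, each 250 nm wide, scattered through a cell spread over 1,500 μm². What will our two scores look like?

Our filter is coarse next to the resolution of structured illumination. A sigma of 150 nm broadens each 250 nm vesicle into a mask roughly 350 to 600 nm across, depending on where we set the threshold, so separate neighbours can share pixels. For that to mimic shared trafficking, the masks would have to cover a substantial part of the cell.

Each vesicle has an area of about 0.05 μm², so 300 of them cover 15 μm², or 1% of the cell. With independent scattering, that is also the chance that an siRNA pixel lands on a given marker. Broadening raises it to roughly 2%, or 6% with a very generous threshold, and any separation into different slices lowers it again. The vesicles are too sparse for our processing to manufacture much overlap, and we have already checked registration and bleed-through.

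We will therefore see two low, similar scores, a few percent at most, and correctly read them as siRNA lying outside both the EGF and transferrin compartments at twenty minutes.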